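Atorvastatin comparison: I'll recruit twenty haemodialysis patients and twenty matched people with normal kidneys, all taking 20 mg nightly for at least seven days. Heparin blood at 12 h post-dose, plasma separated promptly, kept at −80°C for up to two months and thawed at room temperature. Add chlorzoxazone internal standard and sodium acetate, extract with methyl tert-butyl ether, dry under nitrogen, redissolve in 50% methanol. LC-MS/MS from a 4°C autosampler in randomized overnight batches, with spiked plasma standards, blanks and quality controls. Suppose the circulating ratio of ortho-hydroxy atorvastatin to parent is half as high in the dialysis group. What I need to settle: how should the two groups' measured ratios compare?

Degradation could distort your comparison, but only if it changed the metabolite relative to the parent, and did so differently in the two groups. Both acids should keep well for two months at −80°C, through a brief thaw and overnight at 4°C. Even a selective 15% loss of metabolite in every sample would leave the twofold group difference intact, and randomisation spreads autosampler waiting time across both groups.

The circulating lactones are less stable and can hydrolyse to their acids while plasma sits at room temperature. However, this adds to both parent and metabolite in both groups, so much of it cancels. Erasing your difference would require the ratio to be inflated twice as much in dialysis samples, which is implausible during an ordinary thaw. Moving tubes onto ice once thawed keeps the effect small.

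Uraemic plasma could also alter extraction or ionisation in ways that chlorzoxazone tracks poorly. That matters for absolute concentrations, but the internal standard cancels when you divide metabolite by parent from the same injection, as does any effect shared by these closely related analytes. Some unequal suppression may remain, but it is unlikely to approach twofold.

You should expect the dialysis group's measured ratio to be about half that of the controls. For example, a control ratio of 1.0 should correspond to roughly 0.5 in your patients.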